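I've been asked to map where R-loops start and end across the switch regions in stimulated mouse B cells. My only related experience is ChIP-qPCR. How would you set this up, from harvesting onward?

I'd use non-denaturing bisulfite footprinting with long reads (SMRF-seq). Bisulfite converts cytosines on the displaced strand, revealing boundaries on individual molecules, which DRIP cannot do.

- Stimulate naive splenic B cells with about 20 µg/ml LPS and 20 ng/ml IL-4 for Sµ and Sγ1, or LPS alone for Sγ3. Harvest around five million at 48 hours, before much switching occurs, plus resting cells.
- Lyse with SDS and proteinase K at 37°C, phenol extract and spool. Avoid RNase A, vortexing and heat.
- Digest with enzymes that cut outside your amplicons, then treat half with RNase H as your control.
- Treat 1 to 2 µg with bisulfite at 37°C following the SMRF-seq protocol, skipping the kit's denaturation step.
- Amplify with a uracil-tolerant, long-range polymerase and ordinary primers in unique flanks, then sequence by PacBio HiFi.
- Call runs of C-to-T conversion on the non-template strand, aiming for several hundred molecules or more per region.

Test the PCR on untreated DNA first, because long switch repeats are the main obstacle. Start with Sµ and use a strain-matched reference. Sµ is transcribed in resting cells too, so it won't be a negative there.

If footprints are rare or Sγ1 won't amplify, pair one ordinary primer with one matching converted DNA. This enriches R-loops but sacrifices one boundary and frequency estimates. DRIP-qPCR is a familiar way to confirm induction beforehand.

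If footprinting still fails, try strand-specific DRIP-seq after mung bean nuclease (start at 5 U per 100 µl, overnight at 37°C), cleanup and sonication. It cuts R-loop junctions while largely sparing hybrids, whereas S1 can shift boundaries. Edges will be population averages, and short reads may not map within the repeats.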